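Cryo-electron microscopy is meant to show how a channel changes when its ligand binds. But a malate-responsive channel purified with the stabiliser cholesteryl hemisuccinate can look identical with and without malate. The stabiliser accumulates in the detergent and probably occupies malate's sites.

Microbiologists, meanwhile, add phosphate to hold pH while testing organic acids on bacteria. Concentrated phosphate can be harmless alone yet greatly strengthen an acid's inhibition, so a buffer-only control misses it. In both cases, an abundant helper shapes the answer.

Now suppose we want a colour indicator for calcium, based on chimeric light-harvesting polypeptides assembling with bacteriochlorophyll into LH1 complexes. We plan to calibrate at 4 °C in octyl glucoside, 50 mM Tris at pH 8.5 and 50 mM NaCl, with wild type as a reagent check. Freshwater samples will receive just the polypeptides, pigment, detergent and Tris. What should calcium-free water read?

Our abundant helper is the NaCl in every standard. At that ionic strength, about 0.065 M, a marginal chimera can stop assembling without calcium. Nobody knows why. Wild type tolerates the salt, so it reassures us as falsely as the buffer-only culture. In fresh water, weak assembly may return, and we would report calcium that isn't there.

So test the calcium requirement near 0.02 M first. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, add no salt, and chill with and without 5 mM CaCl₂. If both assemble, calcium is not an on-switch, and your standards must match your samples in ionic strength.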